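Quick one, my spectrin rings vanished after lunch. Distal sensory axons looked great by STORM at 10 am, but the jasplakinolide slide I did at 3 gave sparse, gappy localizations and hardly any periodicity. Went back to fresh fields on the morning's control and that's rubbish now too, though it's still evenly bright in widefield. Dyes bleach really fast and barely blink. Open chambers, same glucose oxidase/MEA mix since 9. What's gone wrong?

Your imaging buffer has almost certainly gone off. In an open chamber, glucose oxidase keeps turning glucose and incoming oxygen into acid, so over a few hours the pH falls, less MEA is in the thiolate form that drives blinking, and oxygen scavenging fails. That gives exactly this fast bleaching and sparse localization. Since the control has failed too but is still bright, your staining is probably fine.

Rinse the control and add fresh buffer: 50 mM Tris at pH 8, 10 mM NaCl, 10% glucose, about 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and your usual MEA (10 to 100 mM), adding the enzymes last. Fill the chamber completely, cover it without bubbles and image an untouched field. If the rings return, you have your answer. You can also put the old mix on pH paper, where it will probably read well below 8.

If that doesn't help, use a new, pH-adjusted MEA aliquot and fresh enzymes, then check laser power and illumination angle against this morning's settings.

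From now on, replace the buffer hourly in open chambers, or every two to three hours if sealed, and finish each session with a control field. Don't read anything into the 3 pm jasplakinolide data, but keep the slide in PBS in the fridge, because unbleached fields should image well.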